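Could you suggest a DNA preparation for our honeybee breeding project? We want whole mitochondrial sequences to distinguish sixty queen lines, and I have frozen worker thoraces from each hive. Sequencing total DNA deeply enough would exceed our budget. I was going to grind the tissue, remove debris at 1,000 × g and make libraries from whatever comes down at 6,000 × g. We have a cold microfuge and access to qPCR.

I would make the libraries from what is still suspended after your second spin. In moth thorax, so much nuclear DNA gets past 1,000 × g that the 6,000 × g pellet is no improvement on unfractionated tissue. Bees may differ, so begin with spare workers from one hive.

Dounce them in ice-cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl (pH 7.8), starting with three thoraces per mL, and hold back a little homogenate. Use 10 minutes at 4 °C for every spin. After clearing at 1,000 × g, split the liquid four ways and spin at 2,000, 4,000, 6,000 or 8,000 × g. Move each supernatant to a fresh tube and pellet it at 13,000 × g.

Next, measure one mitochondrial and one single-copy nuclear gene in all eight pellets and the homogenate. Subtract mitochondrial Ct from nuclear Ct to get ΔCt. Your fold gain is 2^(pellet ΔCt − homogenate ΔCt).

Pick the middle speed whose final pellet gains most while still supplying a library. Sequence that library lightly before committing all sixty lines, as reads may show less benefit than qPCR suggests.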